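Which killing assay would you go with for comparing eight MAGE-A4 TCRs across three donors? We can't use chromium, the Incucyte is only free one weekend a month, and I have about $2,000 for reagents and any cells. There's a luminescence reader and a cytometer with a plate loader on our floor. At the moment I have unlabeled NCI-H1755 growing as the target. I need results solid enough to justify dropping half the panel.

I'd make a luciferase version of your NCI-H1755 and run an overnight killing assay on the plate reader. It handles several hundred wells easily and spares you harvesting adherent targets for flow. The line is a good choice, assuming your TCRs are HLA-A*02:01 restricted.

Allow roughly $900 for ready-made firefly luciferase lentivirus, puromycin and D-luciferin, and two to three weeks to select a pool. Spend the rest on an A2-positive, MAGE-A4-negative control, ideally a CRISPR knockout of that pool. Check that the cells retain HLA-A2 and that signal tracks cell number.

Seed 5,000 to 10,000 targets per well in white 96-well plates without puromycin. The next day, add rested T cells at 10, 3, 1, 0.3 and 0.1 TCR-positive cells per target, in triplicate. Equalize the TCR-positive percentages with mock cells so you aren't ranking transduction efficiency. Include targets alone, detergent-lysed targets and donor-matched mock T cells, and test the negative line at the top two ratios. At 18 to 24 hours, save 50 µl of supernatant for IFN-γ, add luciferin to 150 µg/ml and read after ten minutes.

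Calculate killing relative to mock at each ratio and rank by area under the curve within each donor. Run all eight TCRs together, twice per donor. Drop those that consistently rank low or kill the negative line. If fourth and fifth overlap, use your Incucyte weekend for a rechallenge with fresh targets, which often separates receptors that look alike overnight.

If the panel covers several epitopes, rank within each, since one line may present them unequally. Should every TCR against an epitope fail despite good peptide sensitivity, try an unrelated A2-positive line overexpressing full-length MAGE-A4 before dropping them.

Flow is better if you can't use lentivirus or need to start this week. Label the targets with CellTrace Violet, collect both floating and attached cells, and count survivors with a viability dye and counting beads.

Either way, pilot one donor first, and lower the ratios if every receptor clears the targets.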